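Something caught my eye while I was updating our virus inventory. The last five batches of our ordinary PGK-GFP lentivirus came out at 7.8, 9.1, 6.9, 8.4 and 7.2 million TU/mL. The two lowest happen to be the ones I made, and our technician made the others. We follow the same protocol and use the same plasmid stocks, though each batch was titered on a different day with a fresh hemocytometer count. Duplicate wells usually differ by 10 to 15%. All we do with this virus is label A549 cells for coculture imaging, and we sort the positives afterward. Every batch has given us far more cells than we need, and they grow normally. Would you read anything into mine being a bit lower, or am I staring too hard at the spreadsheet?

You're staring too hard at the spreadsheet. Your batches average about 7.1 million TU/mL and your technician's about 8.4, a gap of roughly 16%. That is close to the disagreement between your duplicate wells, before adding the variation from different days and fresh hemocytometer counts, which feed directly into the calculated titer. Five preps falling between 6.9 and 9.1 million is very consistent lentivirus production.

The ranking isn't surprising either. With identical technique, your two batches would be the lowest of five one time in ten by chance, and you would probably also have noticed if they were the highest.

Even a real difference of this size wouldn't affect your experiments, since you sort the positives, get more than you need, and they grow normally. Keep the protocol as it is and use all five batches without retitering. For planning your A549 transductions, you can treat them all as roughly 8 million TU/mL.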